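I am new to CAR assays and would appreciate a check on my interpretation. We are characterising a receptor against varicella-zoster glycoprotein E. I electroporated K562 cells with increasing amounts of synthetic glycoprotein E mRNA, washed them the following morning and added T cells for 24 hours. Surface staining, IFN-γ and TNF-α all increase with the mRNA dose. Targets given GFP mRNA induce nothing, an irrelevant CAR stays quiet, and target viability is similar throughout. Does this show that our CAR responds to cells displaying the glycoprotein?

It does, and the ordinary dose-response analysis is appropriate.

With an envelope protein as the antigen, it is worth asking whether the wells contain virus particles. In productively infected cultures, free virions carry the same protein and become more plentiful as the dose rises. They can trigger a CAR themselves, so one would test them without targets and confirm cell recognition by another readout.

Your targets received an mRNA encoding one glycoprotein. There was no viral inoculum, and the cells cannot make virions, so that explanation does not apply and you need no extra wells for it. The GFP targets account for electroporation, while the irrelevant CAR addresses receptor specificity.

Go ahead and plot each cytokine against measured surface staining, which reflects available antigen better than the mRNA amount does. Show each donor separately with the corresponding controls. You can then state that cell-associated glycoprotein E activates the CAR in a dose-dependent manner. Describe the targets as transfected cells in the legend, because that is the system your conclusion covers.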